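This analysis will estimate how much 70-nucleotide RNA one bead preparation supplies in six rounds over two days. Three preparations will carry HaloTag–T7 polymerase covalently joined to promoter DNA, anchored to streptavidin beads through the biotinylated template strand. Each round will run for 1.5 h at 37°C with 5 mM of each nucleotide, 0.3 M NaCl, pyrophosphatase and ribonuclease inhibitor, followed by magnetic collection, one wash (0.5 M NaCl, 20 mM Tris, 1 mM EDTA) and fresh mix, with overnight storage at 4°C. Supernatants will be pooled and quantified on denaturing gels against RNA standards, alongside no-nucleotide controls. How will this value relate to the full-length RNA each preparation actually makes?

The amount supplied will be calculated from the 70-nucleotide band, read within the linear range of the standards and multiplied by the pooled volume. Short abortive transcripts and substantially extended products will run apart from this band, and the no-nucleotide controls will reveal any signal from DNA shed by the beads.

The pool could fall short of what was made if RNA stayed on the beads or left in the wash. Streptavidin beads have little affinity for RNA under these conditions, and each tethered polymerase releases its transcript and starts again many times per round, so a transcript or so retained per template is a very small share. The wash mainly removes product in the liquid left after magnetic collection. As a rough estimate, leaving 1–3 µL of a 50–100 µL reaction would cost a few percent per round. That fraction does not compound over six rounds, because each round makes fresh RNA. It is also smaller than the usual uncertainty of gel quantification, roughly 10–20%.

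Pyrophosphatase prevents the magnesium pyrophosphate precipitate that could otherwise trap RNA, and the inhibitor limits degradation. Any activity lost through washing or overnight storage will lower the amounts made and collected together.

The pooled value will therefore be read as a good estimate of the full-length RNA each preparation makes over six rounds, probably low by only a few percent, and reported as the mean and spread of the three preparations.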